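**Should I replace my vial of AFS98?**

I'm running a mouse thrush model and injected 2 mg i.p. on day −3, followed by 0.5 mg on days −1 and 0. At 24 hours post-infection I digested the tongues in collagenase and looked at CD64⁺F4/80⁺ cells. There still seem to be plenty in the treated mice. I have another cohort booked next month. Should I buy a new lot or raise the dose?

Count Langerin⁺ dendritic cells before changing either. In infected tongue, your regimen removes most of them while leaving Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells at about control levels. The broad macrophage clearance seen in other tissues is the wrong benchmark. Your gate can't settle the matter either, as the Langerin⁺ dendritic cells here are bright for CD64 too.

Next time, cut away the muscle, mince, and use trypsin (1 mg/ml) with collagenase IV (2.4 mg/ml) and DNase I at 37°C for 45 minutes. Collagenase alone may miss the intraepithelial cells you need. Filter and stain without a gradient. Within live CD45⁺CD11c⁺MHCII⁺ cells, display Langerin versus CD11b, and use Ly6C and CCR2 to keep incoming monocytes from padding the resident count. Get absolute numbers with beads. Your isotype mice must be infected too, because thrush alone reduces Langerin⁺ cells.

If that population has largely vanished, your vial works. Stained epithelial sheets make a useful second check, particularly as the evidence behind this pattern is sparse and doesn't rule out some macrophage loss.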